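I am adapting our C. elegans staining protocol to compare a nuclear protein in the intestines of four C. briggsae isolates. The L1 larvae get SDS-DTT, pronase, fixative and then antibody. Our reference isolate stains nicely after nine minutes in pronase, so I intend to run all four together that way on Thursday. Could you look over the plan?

Give each tube its own stopping time. In C. elegans, strains with no reported cuticle defect can need anywhere from 7 to 30 minutes, and occasionally even that fails. If your isolates also vary, nine minutes could leave some impermeable and falsely dim. Every few minutes, examine 1–2 µL from each tube under a dissecting microscope. As soon as fragments and dustlike single cells increase, quench that tube with L-15 containing serum. Those timings come from one laboratory and may not transfer to C. briggsae, so pilot all four isolates before Thursday.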